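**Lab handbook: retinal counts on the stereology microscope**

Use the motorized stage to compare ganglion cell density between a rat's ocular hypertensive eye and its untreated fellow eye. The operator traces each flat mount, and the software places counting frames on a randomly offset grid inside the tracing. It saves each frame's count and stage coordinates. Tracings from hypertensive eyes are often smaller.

A smaller tracing may mean that the low-density rim was lost during dissection. Random sampling represents only the traced tissue, so mean density then rises and the estimated total falls. Pairing eyes does not fix this.

1. Examine the margins, because shrinkage and eye size also alter area.
2. Record the optic disc's stage position and calculate each frame's distance from it. The disc provides a landmark that trimming cannot move.
3. Find the greatest radius retained all around every mount, disregarding relief cuts. For unoriented retinas, this approximates a shared anatomical region.
4. Keep frames inside that radius, using one cutoff for the entire experiment so that all eyes represent the same territory.
5. Divide their summed counts by the tissue area they sampled. Including empty glass would dilute the estimate.
6. Analyze one between-eye difference per rat, since frames are not independent animals.
7. Report the full-tracing result too, so readers can judge the effect of coverage. State the cutoff, because damage beyond it goes unmeasured in the restricted result.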